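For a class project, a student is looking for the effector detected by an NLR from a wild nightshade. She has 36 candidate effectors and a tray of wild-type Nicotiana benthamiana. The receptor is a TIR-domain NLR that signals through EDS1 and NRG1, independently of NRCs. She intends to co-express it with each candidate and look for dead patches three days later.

1. What is the usual approach, and when does it fail? Screening in wild type is usual. It fails when a transferred sensor activates resident NRCs without an effector, which calls for nrc2/3/4 plants and a donor NRC verified as quiet with that sensor.

2. Does that concern apply here? It does not, because her receptor signals without NRCs. Replacing them would accomplish nothing.

3. How should she proceed? She should use her wild-type plants as intended, with receptor-only, effector-only and positive controls, and repeat any combination that kills only when both partners are present.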